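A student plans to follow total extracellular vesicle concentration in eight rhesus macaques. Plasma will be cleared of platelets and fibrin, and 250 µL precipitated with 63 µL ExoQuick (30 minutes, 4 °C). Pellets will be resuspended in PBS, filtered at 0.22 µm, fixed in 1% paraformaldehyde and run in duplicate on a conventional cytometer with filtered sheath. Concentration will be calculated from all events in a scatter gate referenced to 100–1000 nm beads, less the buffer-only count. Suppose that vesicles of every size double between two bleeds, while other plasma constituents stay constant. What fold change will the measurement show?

A scatter detector responds to particle size and refractive index, without recognising vesicles. Polystyrene beads scatter far more strongly than vesicles of equal diameter, so a gate beginning at 100 nm beads does not begin at 100 nm vesicles. Conventional cytometers typically detect single vesicles only above roughly 300 to 500 nm, and the 0.22 µm filter removes most of those. Missing a fixed fraction would still preserve a doubling, but only if the remaining events were vesicles.

That condition is unlikely to hold. ExoQuick also precipitates lipoproteins and protein complexes. Lipoproteins outnumber plasma vesicles by orders of magnitude, and the larger ones scatter more strongly at equal size. Fixation after filtration can add aggregates, while many small particles crossing the laser together can register as single events. Buffer subtraction removes none of this, so vesicle-free plasma would probably still give a substantial count.

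If vesicles supply a fraction f of the initial blank-corrected events, doubling them gives a fold change of about 1 + f. Reading even 1.8-fold would require 80% of events to be vesicles. An illustrative share of 10% gives only 1.1-fold.

The measurement will most likely show little change, close to 1-fold, although the exact value cannot be predicted. Following vesicle concentration requires a more specific readout, such as fluorescent membrane-marker detection on a calibrated small-particle cytometer after size-exclusion cleanup, with serial dilution and detergent controls. Even that should be reported as marker-positive vesicles above a stated detection limit.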